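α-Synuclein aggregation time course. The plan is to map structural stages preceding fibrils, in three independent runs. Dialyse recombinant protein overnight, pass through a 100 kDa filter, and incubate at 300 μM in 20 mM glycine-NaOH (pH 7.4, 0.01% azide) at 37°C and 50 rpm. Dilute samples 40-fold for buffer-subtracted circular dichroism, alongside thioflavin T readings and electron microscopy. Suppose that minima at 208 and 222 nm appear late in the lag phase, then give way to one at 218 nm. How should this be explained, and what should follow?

Far-UV circular dichroism reports average backbone conformation: disordered α-synuclein has a minimum near 198 nm, α-helix at 208 and 222 nm, and β-sheet near 218 nm. The sequence therefore indicates a transient helix-rich population preceding β-sheet fibrils. Could the low-salt buffer favour it? Salt alters aggregation, which would matter for a claim about cells, but the aim here is to map stages under defined conditions, and the buffer stays constant while the spectrum changes. Report a helix-rich intermediate under these conditions. Next, align all three runs by thioflavin T onset, match spectra to micrographs, and isolate the helical material to test its size and whether it converts to fibrils.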